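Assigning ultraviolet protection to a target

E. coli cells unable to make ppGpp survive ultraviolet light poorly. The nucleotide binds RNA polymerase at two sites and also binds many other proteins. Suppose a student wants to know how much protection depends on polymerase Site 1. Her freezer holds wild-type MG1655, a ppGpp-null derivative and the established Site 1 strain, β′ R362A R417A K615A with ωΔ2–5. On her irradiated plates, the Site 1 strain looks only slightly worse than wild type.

These plates cannot show that Site 1 is unimportant. The established allele was designed from low-resolution structures and mainly removes phosphate contacts, leaving guanine recognition largely intact. It can make a dominant route look minor. Residual binding is the plausible explanation, although confirming that requires a direct assay.

1. Classify the contacts in the best elongation complex structure by base, sugar and phosphate, and note which the allele spares.

2. Construct β′ K615A I619A D622A Q623A, keeping ω intact. This is the decisive step. I619 packs against guanine, D622 and Q623 read its pairing edge, and K615 contacts the backbone.

3. Verify loss of binding. Titrate purified wild-type and mutant elongation complexes against 0.1 µM radiolabeled ppGpp and spot onto nitrocellulose. Fit fraction bound = Bmax × C/(Kd + C), where C is complex concentration, Bmax is the plateau and Kd is the dissociation constant. Expect a wild-type Kd near 20 µM and pocket-mutant binding too weak to fit. Affinities are approximate because complexes can precipitate above 12.5 µM.

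4. Plate wild-type, pocket-mutant and ppGpp-null cells across several doses. The mutant should approach null sensitivity. Count colonies if you need a fold difference, since spot assays are too coarse.

5. Combine the pocket mutation with the ppGpp-null background at doses that leave countable survivors. Sensitivity should not rise. This control matters because the altered polymerase itself runs slightly faster and pauses less.

6. Check specificity. ppGpp should no longer enhance pausing in single-round transcription, while growth without amino acids and starvation-induced rRNA repression should persist. A Site 2 mutant, β′ N680A K681A, should have impaired starvation responses but normal damage survival.

7. Measure lesion removal within 40 minutes of irradiation, because mutants largely catch up by one hour.

These expectations cover ultraviolet light, nitrofurazone, 4-nitroquinoline 1-oxide and phleomycin. Other agents, including mitomycin C, need testing. Null cells remain slightly more sensitive at low ultraviolet doses, so additional targets may contribute.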